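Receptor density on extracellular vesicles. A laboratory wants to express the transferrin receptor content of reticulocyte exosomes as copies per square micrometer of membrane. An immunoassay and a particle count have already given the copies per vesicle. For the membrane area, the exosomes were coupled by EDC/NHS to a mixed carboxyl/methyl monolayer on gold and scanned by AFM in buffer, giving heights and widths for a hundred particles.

Validate the diameters before squaring them. This gold surface can roughly halve apparent vesicle size, possibly through rupture or selective capture, which would inflate receptor density about fourfold. A volume correction cannot restore missing vesicles.

Anchor a fresh aliquot on poly-L-lysine/glutaraldehyde mica, which tends to retain more vesicles and keep them taller despite its polycation. Treat cleaved mica with 0.01% poly-L-lysine, then 0.2% glutaraldehyde, then vesicles in amine-free buffer, for 30 minutes each, rinsing with PBS after each. Image under PBS within a day.

From each height H and tip-corrected diameter D, calculate the suspension diameter d = (D²H)^(1/3). Plot H/D against d, where a downward trend means that larger vesicles flatten more. Because the evidence favoring mica is limited, compare both surfaces with electron microscopy of the same stock, looking especially for sparse coverage and absent large particles.

Use the surface that agrees better. Average πd² over its particles, and divide the copies per vesicle by that mean area.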